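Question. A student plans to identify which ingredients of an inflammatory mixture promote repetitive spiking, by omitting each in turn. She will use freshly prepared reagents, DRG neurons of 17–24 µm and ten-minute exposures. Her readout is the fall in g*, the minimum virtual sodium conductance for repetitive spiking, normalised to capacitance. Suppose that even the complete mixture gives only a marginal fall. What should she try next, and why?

Model answer. Decay in storage is an unlikely explanation, because the reagents are fresh. The design divides a total response into parts, using subjects that may have little total to offer. When the initial state lies close to the stimulated state, even a fully effective stimulus produces a small difference, and fractions of it vanish into noise.

Her small neurons are already near the transition to repetitive spiking. A marginal fall is thus expected and does not show that they are unaffected. If she continued, every omission would seem harmless, and she might dismiss an essential ingredient.

She should repeat the complete mixture on transiently spiking neurons above 30 µm, before altering any concentration. These start further from the transition and reach a similar endpoint, so g* falls by roughly 45–65% instead of 10–30%. Each measurement should begin at −65 mV and use that condition's own rheobase, with more than three spikes as the criterion. Because g* can fall to zero, she should analyse absolute differences. Once the full shift is confirmed, she can run the omissions in these larger cells.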